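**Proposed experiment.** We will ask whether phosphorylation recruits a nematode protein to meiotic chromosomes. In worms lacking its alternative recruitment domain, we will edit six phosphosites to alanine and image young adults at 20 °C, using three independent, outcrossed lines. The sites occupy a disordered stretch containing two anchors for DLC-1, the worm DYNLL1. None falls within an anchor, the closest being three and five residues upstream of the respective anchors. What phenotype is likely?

**Colleague's comments.** Off-target editing is the obvious objection, but independent, outcrossed lines answer it. I am more troubled by six simultaneous changes in a stretch that has another purpose. When functions overlap physically, an attack on one can injure both, inflating the first one's apparent importance. Removing the aromatic residues from TDP43's disordered segments makes droplets seem necessary for RNA splicing, because two of those residues support splicing independently.

Your two closest sites could be such residues, helping to hold DLC-1. Without the alternative domain, I suspect you will see reduced recruitment whether or not phosphates contribute, and claim a regulatory step that may not exist.

The precedent is limited to one mammalian pair. There, an alanine five residues before an anchor costs 53BP1 some DYNLL1 binding, probably because the contact extends that far. Combined with a mutation in the other motif, it costs more.

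Please keep the entire predicted footprints native in your main allele, from five or more residues ahead of each anchor to just beyond it. Give the two close sites their own single and double alleles. Assay DLC-1 binding and recruitment against parental and anchor-disabled worms. Normal recruitment of the main allele would clear only the sites it removes.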